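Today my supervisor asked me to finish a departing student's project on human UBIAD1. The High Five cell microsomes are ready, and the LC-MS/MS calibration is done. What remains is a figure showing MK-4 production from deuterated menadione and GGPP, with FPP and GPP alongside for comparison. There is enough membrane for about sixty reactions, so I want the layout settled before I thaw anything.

I should start GGPP without added magnesium and choose the supplement independently for the other donors. Although UbiA enzymes normally receive millimolar MgCl₂, here it cuts MK-4 output while driving the FPP and GPP reactions upward as far as 30 mM. Following convention would weaken the very signal my figure is about.

Three donors at 0, 0.1, 1, 10 and 30 mM MgCl₂ in triplicate take 45 tubes, leaving room for DTT-free controls. I will run mock microsomes too.

Each tube will hold 1 mL of 100 mM Tris-HCl (pH 8.5), 1 mM DTT, 5 µg protein and both substrates at 100 nM. They get three hours at 37 °C, then ethanol, internal standard and hexane extraction.

The fraction of MK-4 activity lost is 1 − (rate with added Mg²⁺ / rate without). One panel will show donors in matching buffer and another at their respective optima, with magnesium labelled on both.

This reversal is not seen everywhere, so I must confirm it here. Should we purify or chelator-wash the enzyme, I will optimize magnesium and pH again.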